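When galactose-inducible T7 RNA polymerase is used to probe silenced chromatin in budding yeast, the answer depends on how the cells are grown. At HMR, silencing represses a T7 promoter about 200-fold two hours after induction, but only about 2.5-fold in cultures grown continuously in galactose. Continuous growth looks like a convenient way to avoid induction kinetics, but it makes a strong block look weak.

The early block depends on Sir proteins, and deleting SIR4 relieves it. Why continuous growth gives so much escape is unknown. Abundant polymerase may capture the promoter during brief openings, with escape accumulating over time. Growth history, particularly reaching stationary phase with the polymerase present, is another possible explanation. Transcripts do creep upward in silenced cells after induction, but the leak stays small over eight hours, so don't assume that exposure time explains the whole gap.

A workable approach is an early time course. Grow SIR+ and sir4∆ strains without galactose, in medium with 2% raffinose and any plasmid selection, to an OD600 of about 0.7. Take an uninduced sample, then add prewarmed 20% galactose to a final 2%. Top up with galactose medium to hold the density steady. Expect sir4∆ transcripts to appear by 30 minutes and peak near four hours. Two hours works for the comparison, but confirm that your sir4∆ signal is strong by then.

Measure total RNA by RT-qPCR with random primers. Don't rely on a protein readout, because the T7 transcripts give no detectable functional protein. Normalize to ACT1, then divide the sir4∆ value by the SIR+ value to get fold repression. If the SIR+ signal is below your detection limit, report a lower bound. Include controls lacking polymerase, since the derepressed reporter makes some RNA without it, and immunoblot to check that both strains induce the polymerase equally.

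These figures hold for a T7 promoter at HMR, with abundant polymerase expressed from a multicopy plasmid. A GAL1 promoter driven by wild-type Gal4 at HMR behaves differently: it is unrepressed in the first hour and only about twofold repressed later. Whether the gap appears at other silenced loci, with less polymerase, or with probes such as methylases isn't established, so check those too.

Before relying on continuous growth, compare its fold repression with that two hours after induction, using the same strain pair harvested at the same density. If they agree, continuous growth is adequate for your reporter. If early repression is much stronger, use timed induction and report the time with every ratio.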